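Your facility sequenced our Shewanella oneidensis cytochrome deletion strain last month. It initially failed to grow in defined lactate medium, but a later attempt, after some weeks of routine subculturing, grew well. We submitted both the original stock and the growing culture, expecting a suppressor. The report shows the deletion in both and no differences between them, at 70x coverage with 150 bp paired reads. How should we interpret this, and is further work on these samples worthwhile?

A suppressor is still the best bet, and further work is worthwhile, starting with the existing reads and a simple growth test. Your coverage is ample for SNPs and small indels in unique sequence, but standard variant calling can miss other changes. I would consider these:

1. An insertion sequence has moved. S. oneidensis carries many active elements, which can disrupt a repressor or activate a neighbouring gene, such as a cytochrome paralogue. Ask us to run both samples through breseq or ISMapper, looking for junctions unique to the growing culture, including breseq's unassigned junctions.

2. A region has been amplified or rearranged. Extra copies of an alternative pathway could restore growth without any sequence change. Comparing normalised read depth should reveal amplifications, although inversions between long repeats may remain invisible.

3. The growing culture is mixed. Several suppressors could each fall below the consensus threshold. Calling variants in polymorphism mode should detect those above roughly 10%.

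4. The change is physiological. Inoculum size, preculture, aeration or nutrient carryover may have differed between attempts. A respiratory mutant can fail in defined broth straight from rich agar, yet grow after a passage on the defined medium as agar. This may not apply to Shewanella, but check what each inoculum grew on.

Meanwhile, freeze the growing culture and test whether its phenotype is inherited. Streak it and the original stock on LB, and passage three or four colonies of each twice, then once on LB and lactate agar in parallel. Wash the cells and inoculate the same batch of lactate medium at matched OD, with wild type alongside. If only the later isolates grow, the change is heritable. If both sets behave alike, look at culture conditions first. Growth of both only from lactate agar points to the previous medium.

If it is heritable and reanalysis finds nothing, send one growing clone and the original for long-read sequencing and assembly, using gently extracted, high molecular weight DNA. More short reads would add little. Should the assemblies also match, RNA sequencing under conditions where both grow could identify the compensating pathway.

Confirm any candidate insertion by PCR across the site, then recreate it, or mimic its effect by deletion or overexpression, in the original deletion strain.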